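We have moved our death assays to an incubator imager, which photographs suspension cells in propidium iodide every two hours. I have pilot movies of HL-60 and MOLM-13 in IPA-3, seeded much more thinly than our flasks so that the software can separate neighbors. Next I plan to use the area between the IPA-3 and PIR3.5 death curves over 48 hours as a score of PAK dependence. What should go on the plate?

Devote the first plate to testing PIR3.5 in each line at your imaging density. Include vehicle and both isomers at 5, 10 and 20 μM, and film the full 48 hours.

Your score assumes that PIR3.5 reproduces IPA-3's off-target damage. However, it can destroy most of an HL-60 culture at a dose where IPA-3 spares the majority, reversing your score's sign. Support for this is slim, so let your plate decide.

If its curve follows vehicle, that counts against shared redox toxicity, though it falls short of proving specificity. If it climbs substantially, publish the curve and drop the score. IPA-3 could still be acting on or off target. Ask whether an unrelated inhibitor and genetic depletion reproduce the death when they lower phospho-PAK comparably.

Thin seeding can also raise IPA-3 exposure per cell. Harvest dye-free companion wells at one hour for cytometry, with excitation at 405 nm and detection at 450 nm. Compare lines and densities using (treated mean signal − untreated mean signal) / cell diameter³.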